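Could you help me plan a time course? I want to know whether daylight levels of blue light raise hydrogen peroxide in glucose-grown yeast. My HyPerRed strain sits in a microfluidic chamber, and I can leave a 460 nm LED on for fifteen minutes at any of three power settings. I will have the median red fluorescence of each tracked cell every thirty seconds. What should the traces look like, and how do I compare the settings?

Expect the raw traces to hold level for a couple of minutes and then sink, fastest at your highest power, even as peroxide builds up. The LED bleaches HyPerRed continuously, and that loss can overtake the sensor's maximum brightening of about twofold. Ranking the settings by brightness could therefore give you the reverse of the truth. The timing rests on little evidence, so check it in a pilot run.

1. Record a strain carrying peroxide-insensitive HyPerRed C199S at all three powers, with the same acquisition settings and schedule.
2. Express every cell's fluorescence as a fraction of its value before the LED came on.
3. Divide each sensor fraction by the mean C199S fraction for that power and frame. Provided the probes bleach alike, a ratio above 1 indicates increased peroxide.
4. Plot the mean ratio and its uncertainty beside both uncorrected traces. Expect it to climb further at higher power.
5. Compare the probes statistically using the per-cell fractions from step 2, with a Mann–Whitney test if they are skewed.

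Finally, add 0.4 mM peroxide under minimal light to confirm that only the active sensor responds.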